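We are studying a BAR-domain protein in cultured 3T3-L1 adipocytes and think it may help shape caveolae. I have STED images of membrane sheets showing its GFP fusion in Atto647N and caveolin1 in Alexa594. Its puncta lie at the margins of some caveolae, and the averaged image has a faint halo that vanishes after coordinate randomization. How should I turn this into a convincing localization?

First find out whose margin those puncta occupy. Clathrin-coated structures are common neighbors of caveolae, and protein on their rims could average into your halo. Randomization breaks up those neighbors, so it cannot reject this explanation, and neither can a uniform membrane marker. Either a rim protein or a true partner might mark about a fifth of caveolae.

Prepare fresh sheets with your two labels plus mouse anti-clathrin heavy chain and Alexa488, depleted at 592 nm. Use rabbit anti-caveolin1 to keep the secondaries distinct. Process cavin1 as a positive reference and dynamin2 as a clathrin-associated one.

Before averaging, record for every caveola its distance to the nearest clathrin edge and whether candidate signal exceeds background within about 75 nm of its center. Score clathrin rims too. Calculate the positive fraction on either side of a 100–150 nm distance cutoff, shifting it because it has not been validated.

A convincing signal follows caveolae even far from clathrin and surpasses chance and dynamin2. Confirm it with endogenous staining. STED alone will not distinguish neck from bulb.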